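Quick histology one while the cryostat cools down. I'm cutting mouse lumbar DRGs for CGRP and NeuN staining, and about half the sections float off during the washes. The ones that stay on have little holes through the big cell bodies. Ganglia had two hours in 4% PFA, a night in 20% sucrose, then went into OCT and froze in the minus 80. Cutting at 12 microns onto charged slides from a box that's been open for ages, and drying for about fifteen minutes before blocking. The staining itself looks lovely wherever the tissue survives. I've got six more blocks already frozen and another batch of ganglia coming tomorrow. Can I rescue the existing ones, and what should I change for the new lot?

You can probably stop the sections floating, but the holes are most likely ice crystal damage from slow freezing, and that is permanent.

For the six blocks, use a fresh box of charged slides and dry the sections for one to two hours at room temperature, or 30 to 60 minutes at 37°C. Wash gently with the slides lying flat, using a hydrophobic barrier and no shaker. If they still lift, fix the dried sections in 4% PFA for ten minutes and rinse before blocking, or switch to gelatin-coated slides. Try one block first, and don't thaw and refreeze them. They may be fine for counting positive neurons if the outlines and nuclei are clear, but I wouldn't trust cell size or intensity measurements.

Tomorrow, keep the same fixation, since your staining works. Follow it with 30% sucrose at 4°C overnight, or longer if the ganglia haven't sunk. Blot off the excess and let them sit in OCT for about 30 minutes. Freeze in a small mould with minimal OCT, using isopentane chilled with dry ice, and store the blocks sealed at minus 80. Powdered dry ice is a reasonable substitute if you have no isopentane.

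Before committing to a full staining run, check one section from the new batch with toluidine blue, which will show any holes within minutes.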